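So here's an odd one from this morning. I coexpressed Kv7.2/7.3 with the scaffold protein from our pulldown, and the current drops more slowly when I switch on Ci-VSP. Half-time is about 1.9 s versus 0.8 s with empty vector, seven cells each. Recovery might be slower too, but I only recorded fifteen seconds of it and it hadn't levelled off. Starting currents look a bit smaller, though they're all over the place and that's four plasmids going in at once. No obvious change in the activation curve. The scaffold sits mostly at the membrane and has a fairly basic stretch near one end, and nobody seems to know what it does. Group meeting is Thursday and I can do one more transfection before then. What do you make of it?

My best guess is that the scaffold buffers PIP2. A basic stretch at the membrane can sequester it, as MARCKS does, then release it as VSP drains the free pool. That predicts slower decline, slower recovery and perhaps smaller currents. But with four plasmids, simply expressing less VSP is a close rival, and I'd want that excluded first.

Recovery is the most useful discriminator:

1. Buffering should slow both decline and recovery.
2. Less VSP should slow the decline but leave recovery from equal depletion about the same.
3. Higher channel affinity or increased PIP2 synthesis should slow the decline with unchanged or faster recovery, and currents should be no smaller.

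For the one transfection, I'd do this:

1. Compare the scaffold with an unrelated membrane-targeted protein in the same backbone, which matches expression load better than empty vector. Add a mutant with the basic stretch neutralized only if you already have it.
2. Keep DNA amounts identical, and estimate VSP in each cell from its fluorescent tag, if it has one, or from sensing currents after XE991 block. If half-times from both groups fall on one curve against VSP level, expression explains it. If you can measure neither, add a control dish with half the VSP DNA to see whether it mimics the scaffold.
3. Depolarize until inhibition plateaus, probably 8 to 10 s with the scaffold, using the same pulse in both groups. Follow recovery for at least 60 to 90 s, until it levels off. Use perforated patch or keep MgATP in the pipette so rundown doesn't masquerade as slow recovery.
4. Interleave about ten cells per group, noting current density and series resistance, since large currents cause voltage errors that reduce VSP activation.

On Thursday, I'd present a roughly twofold slowing, with buffering as the working hypothesis. Unless VSP level explains it, the next experiments are the neutralized mutant and a PH-domain reporter with VSP but no channels, which tests whether the scaffold acts on the lipid itself. If the lipid behaves normally, a more speculative possibility is slowed PIP2 exchange at the channel, which could delay both decline and recovery even in a channel that needs more PIP2. So before inferring tighter binding, raise PIP2 with PIP5K in both groups: a current deficit that disappears suggests a higher requirement.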